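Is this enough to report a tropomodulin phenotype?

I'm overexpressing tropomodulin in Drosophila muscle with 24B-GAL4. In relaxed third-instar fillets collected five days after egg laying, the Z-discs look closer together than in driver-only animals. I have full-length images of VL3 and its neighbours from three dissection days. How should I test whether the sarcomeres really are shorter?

Best answer: Find out whether the muscles are smaller too. Equal age and instar don't guarantee equal size, and sarcomere length rises with growth. At worst, proportional scaling would turn a 10% size deficit into 0.85 µm off a normal 8.5 µm sarcomere. Fibres also add sarcomeres, so expect less, but genuine effects may be just 1–1.5 µm.

Trace each VL3 between its attachments and plot spacing against that length for both genotypes. Reports from different labs conflict, so rely on your own slope. Before testing, choose limits covering the overlap, for example 400–500 µm. Average the fibres inside them by larva, compare those values and disclose the exclusions. Make sure the remaining lengths are similar, and back this up with `sarcomere_length ~ genotype + fibre_length + batch`, also testing for a slope difference.

If overexpression hypercontracts fibres, matching may mask it, so add unmatched results and body weights. Check that pinning was uniform and that neither group carries Tubby, which shortens sarcomeres. Compare locomotion as well, because reduced activity can lengthen them.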